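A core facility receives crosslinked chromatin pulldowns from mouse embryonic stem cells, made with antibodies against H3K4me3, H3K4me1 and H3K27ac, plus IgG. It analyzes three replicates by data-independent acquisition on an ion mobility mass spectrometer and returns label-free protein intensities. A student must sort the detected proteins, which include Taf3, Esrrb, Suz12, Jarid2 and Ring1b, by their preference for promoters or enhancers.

Question 1. How should the student make the first calls, and what do they measure?

She should average the replicates and retain proteins at least fivefold above IgG. A higher H3K4me3 intensity gives a provisional promoter call, and a higher H3K4me1 intensity gives a provisional enhancer call. The H3K4me3/H3K4me1 ratio goes beside each. On any instrument, this ratio describes the marks on all the fragments a protein occupies, which can differ from the annotation of its peaks.

Question 2. Which calls should she distrust before seeing the numbers?

She should flag Suz12, Jarid2, Ring1b and every other PRC1 or PRC2 subunit. These proteins extend far around weakly active promoters, into chromatin with similarly little of both marks. Near ties are expected. PRC2 tends to edge toward H3K4me1, so its enhancer calls may really reflect binding around repressed promoters. PRC1 can land on the promoter side and still needs the flag. Consistency across replicates or subunits does not help, because all sample the same chromatin. Other near ties should be marked ambiguous, since they need not indicate binding to both kinds of element.

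Question 3. How can she check the table?

She can roughly rank the activity of bound regions as H3K27ac / max(H3K4me3, H3K4me1), using only well-detected proteins. With emPAI scores that means about 0.1 or more, but intensities need their own threshold. Low activity with a near tie fits repressed promoters without proving it.

Where ChIP-seq exists, she should correlate each protein's binned signal with each mark and inspect the full bound regions, including several kilobases of flank. She should set her near-tie cutoff from the margins of the wrong calls, then report promoter and enhancer accuracy separately, with and without Polycomb. This matters because the evidence comes from one cell line and protocol and supplies no universal cutoff.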